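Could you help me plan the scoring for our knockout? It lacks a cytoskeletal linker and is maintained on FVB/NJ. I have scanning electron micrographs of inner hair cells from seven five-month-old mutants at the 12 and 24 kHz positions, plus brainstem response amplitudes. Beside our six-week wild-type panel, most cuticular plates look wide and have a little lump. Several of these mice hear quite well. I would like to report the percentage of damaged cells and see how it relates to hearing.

Collect five-month-old wild types before you score anything. Normal FVB/NJ plates can enlarge and develop a small knob by about four months, and may overlap supporting cells by six. Your six-week panel could therefore make ordinary cells look damaged. Good hearing does not mean that a mouse has kept its youthful surface.

1. Prepare the new controls, ideally littermates, exactly as you prepared the mutants, and image the same two positions. This matters more than any other step. The age change is documented in only one colony, with no established dimensions, so describe what you actually find in yours.

2. Derive your criteria from these animals. Keep the viewing angle constant, and enter apical area and knob presence in separate columns. If a rule marks many controls as damaged, it is probably detecting age and needs revising.

3. Reserve cochleas of both genotypes for transmission electron microscopy of radial sections, because surface views may leave the groups looking alike. A normal older plate stays dense and homogeneous, even where it overhangs a neighbor. A pathological plate may be interrupted or pushed to the cell border, with the apex protruding into the scala media.

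4. Label additional tissue for actin, spectrin and microtubules for confocal imaging. Actin and spectrin should fill the plate evenly except at the former kinocilium site, with microtubules around the edge. Central gaps containing microtubules indicate remodeling. That distinction is established only up to two months, so check it in your five-month controls.

5. For each mouse and position, divide affected cells by cells examined, once for plates and once for bundles. Plot both against amplitude loss at the matching frequency. Fused or disarrayed bundles may track hearing even when plate shape does not.

Attribute the lumps to the knockout only to the extent that they differ from those of equally old wild types.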